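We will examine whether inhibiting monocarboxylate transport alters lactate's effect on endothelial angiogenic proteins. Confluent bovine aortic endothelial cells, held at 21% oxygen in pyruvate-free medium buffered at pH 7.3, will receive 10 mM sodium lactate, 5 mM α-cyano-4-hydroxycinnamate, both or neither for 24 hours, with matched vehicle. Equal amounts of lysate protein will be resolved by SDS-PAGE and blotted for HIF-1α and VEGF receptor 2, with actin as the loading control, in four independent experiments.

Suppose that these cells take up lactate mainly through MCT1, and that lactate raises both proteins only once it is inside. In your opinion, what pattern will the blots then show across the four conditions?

My first question is whether a day in 5 mM α-cyano-4-hydroxycinnamate (CHC) could lower these proteins simply by harming the cells. CHC also inhibits mitochondrial pyruvate import, and HIF-1α turns over so quickly that failing translation would deplete it well before actin. To mimic transport blockade, though, the injury would have to largely abolish the induction. Endothelial cells make most of their ATP by glycolysis, and a confluent monolayer in buffered medium has modest demands, so I think that much damage is unlikely. The CHC-only lane would also help expose it, since basal VEGF receptor 2 should fall in poisoned cells.

I also wonder about the opposite effect. CHC could trap the cells' own lactate and pyruvate, raising HIF-1α without any added lactate. To overturn the pattern, that buildup would have to rival the effect of a 10 mM external load. Export is slowed rather than abolished, particularly through any less sensitive MCT4, and accumulating lactate and acid restrain glycolysis. I can't exclude a small rise, but I wouldn't predict full induction.

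Then I ask whether the dose can compete with 10 mM lactate. Taking rough values of 4 mM for the lactate Km of MCT1 and a few tenths of a millimolar for the CHC inhibition constant, I estimate that influx falls by about 80 to 90%. That should remove most of the stimulus, though perhaps not all.

So I expect vehicle-treated cells to show faint HIF-1α, as usual at 21% oxygen, and basal VEGF receptor 2. Lactate alone should strengthen both bands. CHC alone should leave both near baseline, and lactate plus CHC should look much like CHC alone, with the induction largely or entirely lost. Actin should be similar across all four conditions.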